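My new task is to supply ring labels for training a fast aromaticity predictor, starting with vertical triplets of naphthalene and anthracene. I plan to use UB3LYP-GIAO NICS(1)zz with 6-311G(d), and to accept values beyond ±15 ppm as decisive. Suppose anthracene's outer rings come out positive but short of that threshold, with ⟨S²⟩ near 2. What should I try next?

My instinct would be a finer grid and tighter convergence, but those refine the answer within a single method. When much of the uncertainty lies in the choice of method, refinement only makes a doubtful value look dependable. In brain imaging, the network layer that best matches an auditory region holds up across listeners, yet changes when the matching is scored differently. Adding listeners is unlikely to settle it.

For me, the scoring rule is UB3LYP. If the value held steady, I'd be tempted to relax my threshold and call the rings weakly antiaromatic. That would teach the predictor an error, because UB3LYP is known to run about 10–30 ppm too positive for these triplets relative to full π-space CASSCF. The reason is unknown, and the bias persists with negligible spin contamination.

So my next job should be state-optimised CASSCF-GIAO, with fourteen electrons in fourteen orbitals and the same geometry and basis. I expect outer rings within a few ppm of zero, which means nonaromatic. Where I can't afford that, I'll pair UB3LYP with UHF, whose error usually has the opposite sign. Agreed labels can enter the training set, while modest values straddling zero get flagged as probably nonaromatic. I won't subtract a constant, because the discrepancy varies between rings and molecules.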